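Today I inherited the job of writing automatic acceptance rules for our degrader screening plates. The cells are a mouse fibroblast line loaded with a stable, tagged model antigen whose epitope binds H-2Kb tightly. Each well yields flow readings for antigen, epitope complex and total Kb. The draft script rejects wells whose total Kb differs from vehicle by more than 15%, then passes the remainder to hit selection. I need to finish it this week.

I should ask what a true hit would do to Kb. It would turn hours of accumulated antigen into a burst of good ligand. If Kb is waiting for peptides before it can exit the endoplasmic reticulum, the surface total will climb. This script could throw away our strongest hits, and dividing by Kb would flatten their scores.

I will delete that rule and request an allotype-specific Db stain, plus matched parental wells with compound and vehicle. A Kb-only increase restricted to antigen-expressing cells will pass. An increase in parental cells will be flagged as antigen-independent. If Kb and Db both climb only in expressing cells, I will investigate additional epitopes or effects of target loss. Hits must also leave untagged antigen and its presentation unchanged.

For scoring, I will subtract stained parental fluorescence from the complex signal and compute 100 × (1 − vehicle/treated), keeping totals in separate columns.

The evidence for increased totals is thin, so flat Kb will pass too. A pilot spanning 30 minutes to a day will set our timing and tolerances.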